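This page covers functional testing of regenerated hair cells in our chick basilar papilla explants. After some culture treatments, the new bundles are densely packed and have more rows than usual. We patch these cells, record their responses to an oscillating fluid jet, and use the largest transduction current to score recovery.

1. Raise the sinusoid until the current plateaus, staying below drives that split pilot bundles. Crowded rows can separate before all their channels are recruited, so forcing saturation can understate recovery.
2. At that amplitude, deliver two identical bursts with a step toward the tallest row between them. This offset can reach current that oscillation misses. Try five cycles at 50 Hz and 100 ms, keeping timing constant across treatments.
3. Start the step near a quarter of peak drive and increase it until the second response stops rising. Go slowly, because the bundle must stay together.
4. Report both mean peak-to-peak currents and their ratio, second over first. Values above one suggest missed current, values near one with flat peaks support saturation, and lower values suggest adaptation, rundown or damage.
5. Repeat without the step to exclude repetition effects. Support comes only from one mouse mutant, so chick cells need checking.
6. Recheck a small stimulus to detect injury, and reject sweeps following damage. Score the largest reproducible current, as a lower bound if unsaturated.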